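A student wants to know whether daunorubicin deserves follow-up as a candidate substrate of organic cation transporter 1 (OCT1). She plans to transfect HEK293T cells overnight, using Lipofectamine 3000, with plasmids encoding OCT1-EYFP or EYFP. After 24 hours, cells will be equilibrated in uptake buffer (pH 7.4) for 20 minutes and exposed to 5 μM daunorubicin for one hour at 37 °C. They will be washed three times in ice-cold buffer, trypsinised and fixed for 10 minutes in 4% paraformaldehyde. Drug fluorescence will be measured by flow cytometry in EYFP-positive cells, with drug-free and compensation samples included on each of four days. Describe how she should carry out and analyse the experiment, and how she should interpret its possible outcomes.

She should run the experiment as planned. Consistently higher daunorubicin fluorescence in OCT1-EYFP cells than in EYFP cells would justify following the drug up as a candidate substrate.

Each day, she should process both transfections side by side, protect them from light and keep the time from washing to measurement short and equal. Untransfected, EYFP-only and daunorubicin-only cells will set the gates and compensation, since the two emissions overlap. She should gate on intact single cells, select those that are EYFP-positive, and subtract the matching drug-free median from each treated median. This gives one OCT1-to-control ratio per day. She should report the four ratios with their geometric mean and confidence interval, and use a paired t-test on the log-transformed signals, with days as the replicates.

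Could an overexpressed membrane protein raise uptake simply by making cells leaky or disturbing other transporters? That would require a change comparable to the drug's already substantial passive entry. Small leaks would add little for a molecule this large and permeant, badly damaged cells mostly fall outside the scatter gate, and HEK293T cells have little drug efflux activity to lose. Both groups also share the transfection and fixation. OCT1 transport is therefore much the likeliest explanation for a clear increase, and the EYFP control is adequate for this decision.

A ratio reliably above one means that OCT1 increases accumulation, and she should go on to inhibitor sensitivity and uptake kinetics. A ratio close to one with a narrow interval means that OCT1 adds little at 5 μM over an hour, which lowers the drug's priority without excluding transport masked by diffusion. A wide interval spanning one is inconclusive, while a ratio reliably below one gives no support for OCT1-mediated uptake.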